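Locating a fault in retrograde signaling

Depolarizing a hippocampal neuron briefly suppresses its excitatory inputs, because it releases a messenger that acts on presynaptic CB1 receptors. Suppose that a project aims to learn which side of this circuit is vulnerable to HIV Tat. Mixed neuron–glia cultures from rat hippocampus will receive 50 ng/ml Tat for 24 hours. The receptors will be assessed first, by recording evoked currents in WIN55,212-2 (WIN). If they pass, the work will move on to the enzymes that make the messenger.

The usual test, a WIN curve, can pass impaired receptors. At these synapses, at least one form of Tat leaves that curve unchanged while making the messenger, 2-AG, about fourfold less potent and removing most of THC's effect. A normal result would therefore misdirect the search toward synthesis. Laboratories differ on this finding, so test it in your own treated and control cultures. Compare 2-AG curves extending below 0.4 µM and above 1.6 µM, stimulating at 0.5 Hz, and THC at 0.1–1 µM, stimulating at 0.1 Hz. Move on to the enzymes if both responses are normal.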